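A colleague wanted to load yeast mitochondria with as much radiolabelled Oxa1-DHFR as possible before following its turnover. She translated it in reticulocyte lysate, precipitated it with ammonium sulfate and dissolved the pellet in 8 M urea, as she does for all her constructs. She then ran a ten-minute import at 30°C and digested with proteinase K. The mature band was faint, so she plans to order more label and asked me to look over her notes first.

Blaming the label would overlook that the preparation itself may have weakened import. Strong presequences such as Oxa1's recruit helpers from the lysate. Oxa1's binds TOMM34, which limits aggregation and promotes import, partly through Tom70. Precipitation and urea probably strip such factors away, and that can cost more than unfolding DHFR gains.

She should repeat the import with untreated, undiluted lysate. Prewarm 50 µg of mitochondria with intact Tom70 for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Add the lysate last and mix at once, because diluted precursor aggregates within minutes without mitochondria. Start at 1% by volume, then titrate lysate and mitochondria until the signal plateaus. Stop by diluting tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

The evidence covers only a few fusions, so she should also denature half of the same translation and compare the protease-protected mature bands. A control without membrane potential is needed because folded DHFR can resist digestion. Urea should stay only if it gives more imported protein.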